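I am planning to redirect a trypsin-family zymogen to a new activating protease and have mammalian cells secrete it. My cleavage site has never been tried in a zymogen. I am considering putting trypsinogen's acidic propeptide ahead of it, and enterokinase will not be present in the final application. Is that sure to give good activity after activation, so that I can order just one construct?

No, although it is the right design to start with. Without the acidic segment, activity after activation can be much lower, and you could reject a perfectly usable site. The benefit is known for one prostate-specific antigen site in trypsin, and apparently granzyme B, made in HEK293T cells. Your site or host might change it.

Order two constructs with matching C-terminal tags. In the first, put the signal peptide, acidic segment, your site and the mature enzyme in that order, so that the cut uncovers the mature N-terminal isoleucine. In the second, leave out the segment.

Blot the media to compare secretion. Then take equal amounts of each protein and monitor cleavage and activity for 24 hours, with and without your protease. Judge activated Vmax against untreated Vmax, as there will be some background. If both fail, check whether the protease cuts your site as a free peptide.

The segment leaves enterokinase able to activate the zymogen, but that won't affect your application. Order both, and keep the segment unless the shorter version does at least as well.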